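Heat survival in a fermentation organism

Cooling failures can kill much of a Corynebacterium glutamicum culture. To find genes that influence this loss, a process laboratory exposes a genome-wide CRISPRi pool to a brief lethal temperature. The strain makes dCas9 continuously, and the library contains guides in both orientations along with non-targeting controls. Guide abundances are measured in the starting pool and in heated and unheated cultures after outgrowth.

Treat such a library as two collections of alleles. Guides pairing with the coding strand give severe knockdowns, while template-strand guides give mild ones. Analyzing only the severe collection loses the most dosage-sensitive genes, notably ribosomal genes, whose strong guides vanish before heating. For these genes, mild repression is both survivable and enough to produce a phenotype.

Calculate log2(heated/unheated) from guide frequencies, keeping the collections separate. Use coding-strand guides wherever at least two have reliable unheated counts. For essential genes that have lost them, report template-strand scores, identified as such. Test each gene against the non-targeting guides with a Mann-Whitney test and correct for multiple testing. Template-strand guides must never serve as controls, and a flat result from them is inconclusive.

Next, plot the mild collection by functional class. The working prediction is that translation genes shift together toward tolerance. Direct support is limited to antibiotics in one species, so the effect under heat must be measured. Because slow growth alone can resemble enrichment, count surviving colonies from inducible knockdowns set to about 50–90% of normal unstressed fitness.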